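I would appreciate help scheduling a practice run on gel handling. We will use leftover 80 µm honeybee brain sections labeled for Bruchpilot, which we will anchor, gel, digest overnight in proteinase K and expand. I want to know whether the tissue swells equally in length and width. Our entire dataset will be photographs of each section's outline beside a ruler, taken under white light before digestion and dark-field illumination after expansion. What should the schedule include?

Run your usual protocol, and go straight from digestion to expansion. A second antibody round is worth planning when the answer depends on immunofluorescence in prestained bee sections, because these generally dim on expansion and repeating the primary and secondary after digestion helps, at least by informal accounts. Your measurements come from outlines in ordinary photographs. Bruchpilot fluorescence contributes nothing to them, so four more days in antibodies would not improve your answer.

Photograph each gelled section lying flat beside the ruler, and choose recognizable landmarks along two perpendicular axes. Trim the gel asymmetrically to keep its orientation, and keep that edge in the picture too, since digested tissue becomes very transparent. Digest overnight, then exchange the water until swelling stops. Photograph it again from directly above.

For each axis, divide the expanded distance by the original distance. Divide one factor by the other, and expect a value near one if swelling is even. Report each gel separately, and book no additional antibody time.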